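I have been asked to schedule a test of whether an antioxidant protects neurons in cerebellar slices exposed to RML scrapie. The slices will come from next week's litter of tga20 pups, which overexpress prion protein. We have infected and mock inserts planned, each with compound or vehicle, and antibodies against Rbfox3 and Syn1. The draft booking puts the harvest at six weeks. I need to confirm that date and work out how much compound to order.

Neuron loss in infected slices lags behind prion accumulation, on a timetable that depends on the host's genotype and the prion strain. A protection experiment only works if the untreated slices are damaged by harvest.

That becomes a problem when someone borrows a short schedule for wild-type tissue. With RML, wild-type slices can follow roughly the live mouse's course, with prion load leveling off around week 11 and loss becoming detectable around week 20. For those I would provisionally plan comparisons on days 140–168.

My pups are tga20, however. Overexpression speeds up the disease, and the six-week endpoint is the usual one for exactly this kind of slice. The draft date stands, and I can proceed normally.

1. I will spread slices from each pup across all four groups, so that differences between animals do not look like a drug effect. The mocks receiving compound will show whether it changes staining by itself.

2. I will change the medium three times a week, using 1 mL per insert. Six weeks comes to 18 mL per insert, so I will order enough compound for that volume across all dosed inserts, plus overage.

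3. I will harvest every group on day 42, keeping infected slices and mocks the same age. Parallel slices will go for protease-resistant prion protein to confirm that infection took.

4. I will measure the area stained for Rbfox3 and Syn1 in confocal projections of the granule layer, using identical settings and averaging three fields per slice.

5. I will check that infected vehicle slices have lost signal relative to mocks, as I would in any protection assay. If they have, I will ask how much of that loss the antioxidant prevents.

I am confirming the six-week booking today.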